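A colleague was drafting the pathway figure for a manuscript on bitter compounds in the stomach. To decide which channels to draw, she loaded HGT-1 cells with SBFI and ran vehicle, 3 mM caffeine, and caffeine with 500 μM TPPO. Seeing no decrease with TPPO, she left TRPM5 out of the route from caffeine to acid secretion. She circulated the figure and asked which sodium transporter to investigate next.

The search for another transporter is premature, because this plate cannot rule out TRPM5. In HGT-1 cells, that much TPPO raises the SBFI ratio without any agonist, by about as much as caffeine does. Adding both gives around twice the caffeine signal, even though most of caffeine's effect disappears when TRPM5 is silenced. Repeating the work with nicotine would confuse block with a lowered baseline, and testing TRPM4 with 9-phenanthrol would bring spectral overlap with the dye.

She should knock down each channel separately, check the transcripts by qPCR, and carry mock and non-targeting controls. Every group needs vehicle and caffeine, with six wells per condition in at least four independent runs. At 30 minutes, the response is the caffeine ratio divided by the vehicle ratio, minus one. If 1 − response(knockdown)/response(control) is reproducibly positive, the channel belongs in the figure. The arrow to acid secretion needs its own measurement.

This TPPO behavior is established only for one line and dose. TPPO-only wells would show whether it occurs in her hands.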